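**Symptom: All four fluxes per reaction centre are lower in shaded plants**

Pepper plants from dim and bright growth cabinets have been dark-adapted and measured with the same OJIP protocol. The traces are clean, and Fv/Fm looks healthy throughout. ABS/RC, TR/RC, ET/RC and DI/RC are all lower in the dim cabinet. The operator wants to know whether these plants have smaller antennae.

**Possible cause:** The shaded leaves may have better-connected photosystems. Energy migrating from closed to open centres reduces the initial slope, and the JIP-test, which assumes no migration, scales all four fluxes down together. The bias can outweigh a real difference in the opposite direction.

**Remedy:** Reprocess the leaves individually.

1. Retrieve the readings at 50 µs (F50), 100 µs (F100), 300 µs (F300), 2 ms (FJ) and maximum (Fm). Keep F50 as the baseline for all calculations.
2. Set D = FJ − F50, VJ = D/(Fm − F50) and W = (F100 − F50)/D.
3. Work out WE = 1 − [(FJ − F300)/D]^(1/5).
4. Obtain the curvature, C = (WE − W)/[VJ × W × (1 − WE)].
5. Scale that leaf's four fluxes by 1 + C.
6. Retest the cabinet effect, showing original and corrected results side by side.

**Verification:** Compare connectivity, p = C/(C + VJ), between cabinets, and review traces where it falls outside zero to one. Describe any effect that vanishes or reverses as model-dependent. Curvature may have other causes, so consult chlorophyll content and CO₂ gain per absorbed photon before inferring antenna size.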